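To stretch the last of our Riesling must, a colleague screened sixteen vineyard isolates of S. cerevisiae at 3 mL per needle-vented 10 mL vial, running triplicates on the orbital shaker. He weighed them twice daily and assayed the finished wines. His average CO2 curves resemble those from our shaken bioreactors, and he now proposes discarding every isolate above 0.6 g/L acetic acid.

That cutoff could discard perfectly good yeasts. Shaking so little must sends acetic acid and acetaldehyde far above wine concentrations, probably through aeration, while average CO2 curves still match the bioreactors. Shaking also widens replicate scatter. Merely increasing the fill is insufficient, since shaken 5 mL vials tend to give lower acetic acid than still ones.

Repeat with 5 mL, unshaken, the most repeatable of these options. Experience elsewhere is mixed, so first run four isolates in six replicates, still and shaken, and compare within-isolate standard deviations divided by means.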